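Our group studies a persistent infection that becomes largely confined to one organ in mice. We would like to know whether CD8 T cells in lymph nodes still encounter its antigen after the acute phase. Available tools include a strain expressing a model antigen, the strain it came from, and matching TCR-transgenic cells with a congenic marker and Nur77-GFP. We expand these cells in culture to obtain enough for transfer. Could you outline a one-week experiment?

Build the experiment around proliferation, compared between the two infections. Reading GFP alone risks a false negative: expanded cells can be equally green with and without antigen after seven days, even though the share that has lost a division dye differs about fivefold.

1. Prepare recipients infected at the same time with each strain, and wait until infection is chronic, for example five to six weeks. Uninfected animals would miss division caused by inflammation.
2. Expand the T cells, preferably rest them, and note their starting GFP. Stain with CellTrace Violet immediately before intravenous transfer.
3. Seven days later, harvest draining nodes, non-draining nodes and the infected organ as separate samples.
4. Find donors through the congenic marker, because the most divided ones will have no dye. Draw the fully diluted gate on unlabelled host CD8 cells.
5. Work out F = 100 × fully diluted donor cells / all donor cells for every sample. This describes the cells recovered, rather than the proportion of injected cells that responded.
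6. Within each node type, take mean F with antigen minus mean F with the parental strain. Repeat independently and analyse with experiment as a block. A reproducibly positive difference means stimulation depends on antigen.
7. Inspect the organ, where donors should accumulate only with antigen and be fully diluted. Heavy dilution in parental controls points to culture-driven or bystander division.

Never substitute a non-draining node for the parental control. It can match the draining node even when little pathogen DNA remains outside the organ, possibly because antigen lingers from acute infection. Divided cells also recirculate, so to locate recognition, add an earlier harvest or block node egress after homing.

The evidence for reporter failure covers only expanded cells in one model at one time point, and its cause is unresolved. GFP may work with naive cells or earlier sampling. Trust it once it distinguishes your own two infections.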